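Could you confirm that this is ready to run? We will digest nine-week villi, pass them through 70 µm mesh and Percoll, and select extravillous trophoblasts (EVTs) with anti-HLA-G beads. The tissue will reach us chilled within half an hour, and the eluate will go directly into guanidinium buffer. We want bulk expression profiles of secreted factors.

Most people would ask about RNA decay, but your fresh, cold tissue and prompt lysis cover that. My concern is that nothing independent confirms what the antibody collects. A marker is only known to be exclusive among the things it was tested against, and anything else carrying it gets misnamed. Think of c-Jun, which passes for a nuclear marker on blots although some cells also keep it in their mitochondria.

In villous digests, pieces of syncytiotrophoblast stain faintly for HLA-G and end up in the bound fraction despite mesh and Percoll. Some may just lodge in the column. Either way, you would report their hormone transcripts as EVT products.

Please add a size separation before lysis. Elute into about 1 mL of cold buffer and inspect an aliquot with Hoechst. Under the microscope, use a micropipette to remove the large multinucleated pieces, leaving the small cells with single nuclei. Recount, spin at 300 × g for 5 minutes at 4°C, wash in 1 mL cold PBS, spin again and lyse immediately.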